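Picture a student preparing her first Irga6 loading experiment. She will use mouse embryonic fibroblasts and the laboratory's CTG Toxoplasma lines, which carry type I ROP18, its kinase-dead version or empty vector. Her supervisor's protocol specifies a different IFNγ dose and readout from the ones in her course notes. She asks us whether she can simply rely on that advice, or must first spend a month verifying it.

If the advice is to compare vacuole intensities at 0.3 U/ml, she can rely on it. Hers is precisely the system in which it is established. ROP18 cuts the Irga6 on each vacuole, most strongly at that dose, whereas above roughly 3 U/ml she would see no difference. She needs no separate validation, since her own controls will show whether staining is bright enough to measure. So she should go straight ahead at 0.3, carry 200 U/ml alongside, and report intensity together with the fraction of positive vacuoles.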